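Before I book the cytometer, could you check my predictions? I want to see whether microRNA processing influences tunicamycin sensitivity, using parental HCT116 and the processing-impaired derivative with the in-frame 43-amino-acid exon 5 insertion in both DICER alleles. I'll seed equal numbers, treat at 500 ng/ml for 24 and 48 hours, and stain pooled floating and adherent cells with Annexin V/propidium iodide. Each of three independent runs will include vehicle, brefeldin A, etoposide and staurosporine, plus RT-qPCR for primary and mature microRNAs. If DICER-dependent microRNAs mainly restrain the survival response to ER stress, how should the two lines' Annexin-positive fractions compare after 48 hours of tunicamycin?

The direction follows from what the microRNAs are assumed to do. The exon 5 insertion disrupts DICER's helicase domain and reduces maturation of many microRNAs. If those normally hold back the survival response to ER stress, having less of them should strengthen that response and spare cells from tunicamycin.

I did wonder whether the insertion could affect death independently of reduced processing. For that to overturn the prediction, the altered protein or some clonal change would need an opposing effect as large as the microRNA effect. That is possible, but nothing here points to it, since this is an in-frame change at the endogenous locus whose established consequence is impaired processing. Your RT-qPCR should confirm lower mature microRNAs with preserved or increased primary transcripts, although some species will be little affected. Rescue with wild-type DICER would strengthen a later causal claim.

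The derivative may also grow more slowly or have a different general threshold for apoptosis. That matters more for interpretation than for the expected direction, and your design addresses it well. Scoring fractions in pooled floating and adherent cells avoids confusing fewer cells with more death, vehicle gives each line's baseline, and etoposide and staurosporine test for broad resistance.

Under your hypothesis, expect a lower Annexin-positive fraction in the DICER exon 5 line than in parental HCT116 after 48 hours of tunicamycin, probably with a smaller gap at 24 hours. Count both PI-negative and PI-positive Annexin-stained cells, and compare the increase over each line's vehicle. Similar protection against brefeldin A, with little against etoposide or staurosporine, would support an effect specific to ER stress, whereas protection against all four would point to the shared apoptotic machinery.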